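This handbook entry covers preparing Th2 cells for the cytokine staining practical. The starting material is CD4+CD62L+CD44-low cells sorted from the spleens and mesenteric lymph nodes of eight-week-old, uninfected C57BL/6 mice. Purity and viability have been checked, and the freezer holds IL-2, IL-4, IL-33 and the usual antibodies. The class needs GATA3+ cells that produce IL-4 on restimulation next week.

Standard polarization uses anti-CD3/CD28, which reduces ST2+ cell frequency and number when helminth infection has already primed the cells. Those cells become tissue-resident-like in IL-2 plus IL-33 alone. These donors are uninfected and their sorted cells naive, so polarize normally.

1. Activate with plate-bound anti-CD3 and soluble anti-CD28, because naive cells require priming and barely respond to IL-2 plus IL-33.
2. Add IL-4, anti-IFN-γ and IL-2 to direct Th2 differentiation, block Th1 development and support growth.
3. Confirm GATA3 and PMA/ionomycin-induced IL-4 around day five, since growth alone does not establish identity.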